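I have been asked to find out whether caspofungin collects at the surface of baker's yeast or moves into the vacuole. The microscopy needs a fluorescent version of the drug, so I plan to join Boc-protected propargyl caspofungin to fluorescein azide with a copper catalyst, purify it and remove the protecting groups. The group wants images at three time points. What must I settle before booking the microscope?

A rushed synthesis could leave me wrongly declaring this probe impossible to make. Despite Boc protection, ligand-free coupling can produce no triazole, whereas 2,2′-bipyridine can deliver a good yield. My first mixture will therefore contain it: 8 mM alkyne in DMF, two equivalents of azide and, as my best guess, copper(I) iodide, bipyridine and sodium ascorbate at 0.2, 0.2 and 0.4 equivalents. Since laboratories disagree on the benefit, I'll run a tiny twin lacking only bipyridine and compare them by LC-MS after four hours. I'll book the microscope once I have purified probe.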